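An immunologist naturally assumes that B cells with a strong early signal will respond strongly. With the cytokine IL-13, this can fail. Some donors make much of a shortened receptor that still triggers phosphorylation of the messenger STAT6 while damping later responses, so they rank too high.

A neurobiologist may likewise trust the length of stained nerve branches. In ageing fly mutants that fly badly, branches often persist or extend while losing synaptic proteins, a decline invisible to the membrane stain. Each readout survives the very failure that it was meant to detect.

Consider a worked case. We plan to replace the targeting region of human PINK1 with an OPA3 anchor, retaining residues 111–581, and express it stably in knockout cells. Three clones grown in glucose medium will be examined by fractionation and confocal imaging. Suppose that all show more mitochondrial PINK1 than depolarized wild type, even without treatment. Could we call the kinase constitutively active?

The claim concerns catalysis, while the evidence stops at location. Accumulation corresponds to the early signal or the long branch, and substrate phosphorylation to the unmeasured function. An inactive line could thus be labelled permanently active.

Only constitutive localization would be established. This fusion can lack detectable activity toward ubiquitin and Parkin even after depolarization, probably because it circumvents the TOM import complex. Better predictors are entry through TOM and an intact helix from Ile111, thought to pack against the C-terminal extension. Because laboratories disagree, with some observing Parkin recruitment, test directly. Treat the clones, wild type, inactive D384A and an HSP60 presequence fusion of the same fragment with vehicle or 10 µM CCCP for three hours, and blot phospho-Ser65 ubiquitin. If untreated clones give a signal, titrate expression before making the claim.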